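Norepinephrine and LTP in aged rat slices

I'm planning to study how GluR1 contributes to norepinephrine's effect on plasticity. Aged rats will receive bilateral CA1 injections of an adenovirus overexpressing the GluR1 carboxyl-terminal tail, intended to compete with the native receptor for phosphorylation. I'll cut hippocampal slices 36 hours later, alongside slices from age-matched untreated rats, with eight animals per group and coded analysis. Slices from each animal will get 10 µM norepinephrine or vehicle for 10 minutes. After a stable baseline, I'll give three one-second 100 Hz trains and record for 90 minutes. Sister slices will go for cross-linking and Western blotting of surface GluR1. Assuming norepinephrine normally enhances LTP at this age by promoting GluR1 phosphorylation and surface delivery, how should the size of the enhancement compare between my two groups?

The readout is the increase in synaptic response after tetanus, and the enhancement is the difference between norepinephrine and vehicle slices from the same animal. On the stated assumption, norepinephrine drives GluR1 phosphorylation and makes more receptors available for synaptic delivery. An excess of free tail should compete for the kinases and binding partners involved, shrinking that difference.

Injection injury or adenoviral inflammation could also reduce plasticity, and untreated rats do not control for either. If the tail were inert, however, such damage would have to remove the norepinephrine response to mimic the expected result. At 36 hours, some local innate inflammation is likely, particularly in aged tissue, but the adaptive response has barely begun. Damage severe enough to abolish the response away from the needle track would probably also weaken input-output curves and vehicle LTP. Each animal's vehicle slices help reveal that, so selective loss of the enhancement in otherwise healthy slices is more plausibly due to the tail. A reporter-only virus would be needed to make that attribution firm, but this concern does not change the predicted direction.

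Incomplete transduction could hide the effect, because field recordings and blots pool infected and uninfected cells. Adenovirus expresses within about a day, so the interval is reasonable, and recording within the expressing part of CA1 should preserve a measurable difference. Dilution is more likely to make the block partial than to erase it, although it will matter more in blots of whole slices.

The enhancement should therefore be clearly smaller in the tail-expressing group, and possibly absent where expression is high. Untreated slices should show greater LTP and more surface GluR1 with norepinephrine, whereas tail-expressing slices should stay near their own vehicle values on both measures. Vehicle LTP may itself fall somewhat because it also uses GluR1 delivery, so the comparison to make is the group-by-norepinephrine interaction.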